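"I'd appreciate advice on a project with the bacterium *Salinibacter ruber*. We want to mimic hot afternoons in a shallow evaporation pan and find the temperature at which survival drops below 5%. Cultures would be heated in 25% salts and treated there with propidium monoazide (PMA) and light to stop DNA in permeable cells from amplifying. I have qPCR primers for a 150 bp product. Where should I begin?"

Run live and fully heat-killed controls with and without PMA first. Killed cells should shift at least ten cycles, and live cells scarcely at all.

Heat-killed *Halobacterium salinarum* R1 is poorly suppressed in brine. Whether *Salinibacter* follows suit is unsettled, but that would exaggerate its survival.

If your killed control falls short, try R1's remedy: 2 M NaCl with 25 mM KCl and 15% sucrose, 10 minutes in 5 mM EDTA before PMA, and a 579 bp target. For R1, reduced salt needs both additions. Repeat the controls, and use the version that passes.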